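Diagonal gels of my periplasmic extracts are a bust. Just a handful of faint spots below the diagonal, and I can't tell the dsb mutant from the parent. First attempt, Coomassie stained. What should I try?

I'd switch to thiol labeling if your aim is to see a dsb phenotype, because your gels may have worked about as well as they can. Spots below the diagonal mainly come from interchain disulfides, which are uncommon. Most Dsb substrates have intrachain bonds and run slightly above the diagonal or disappear into it.

First check that the strains differ. Add TCA to 10% directly to growing cultures, wash the pellets with acetone, label with fresh 15 mM AMS in buffered SDS at pH 7.5, and blot for a known substrate such as beta-lactamase or OmpA. A dsbA or dsbB mutant should show a slower band, most clearly in cystine-free minimal medium. A dsbC mutant probably won't, and needs a substrate with nonconsecutive disulfides, such as AppA. Some substrates, including OmpA, can stay largely oxidized in an aerated dsbA mutant, probably through air oxidation. If the slower band is weak, limit oxygen by growing both strains in completely filled screw-cap tubes of glucose minimal medium, alongside an aerated pair.

If you want another go at diagonals, the likely technical limits are sensitivity and oxidation during extraction. Load 100 to 200 µg, use silver or a fluorescent stain, and include 50 mM iodoacetamide from harvest onward. Between dimensions, soak the strip in SDS buffer with 100 mM DTT for 30 minutes, since incomplete reduction leaves proteins on the diagonal.

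Spike one sample with nonreduced IgG and BSA. The IgG chains should fall below the diagonal and BSA above it. If they do and your strains still match, move to differential thiol labeling with MS.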